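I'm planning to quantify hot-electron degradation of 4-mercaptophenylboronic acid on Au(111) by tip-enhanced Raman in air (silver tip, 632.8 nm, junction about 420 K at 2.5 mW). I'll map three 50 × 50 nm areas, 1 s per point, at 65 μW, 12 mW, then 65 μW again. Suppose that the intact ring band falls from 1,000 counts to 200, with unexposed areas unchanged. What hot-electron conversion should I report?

The gap plasmon makes hot carriers, but most of their energy quickly becomes heat, and the temperature rise scales roughly with laser power. So let me see where your exposure lands. Taking room temperature as 295 K, 420 K means a rise of about 125 K at 2.5 mW. Your 65 μW maps add only about 3 K, which is fine. At 12 mW, though, the rise is roughly 600 K, putting the junction near 900 K.

That extrapolation is crude, but even half the rise gives about 600 K. Aromatic thiolates on gold start desorbing or decomposing at roughly 450 to 500 K, and in air they can oxidize as well. A second per point could readily destroy much of the layer through heat alone. The unchanged areas, if measured afterward with the same tip, argue against lost enhancement, but they escaped both the heat and the carriers, so they can't separate the two.

I therefore wouldn't report any hot-electron conversion from this experiment. You can report an 80% loss of ring-band intensity after 12 mW exposure, and even that may include desorption and reorientation as well as reaction.

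I'd redo the exposure at about 1 mW, roughly 345 K, with longer dwell times, and compare it with a sample heated in the dark to the same temperature for the same time in air. Extra loss under illumination, accompanied by product bands, would support a nonthermal contribution.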